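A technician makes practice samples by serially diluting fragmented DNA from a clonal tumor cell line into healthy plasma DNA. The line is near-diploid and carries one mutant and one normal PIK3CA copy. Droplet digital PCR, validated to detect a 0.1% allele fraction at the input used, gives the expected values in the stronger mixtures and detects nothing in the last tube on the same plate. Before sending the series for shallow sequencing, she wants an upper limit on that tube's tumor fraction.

If tumor genomes make up a fraction f of the mixture, and each carries one mutant copy out of two, the allele fraction is f/2. A negative then implies f/2 < 0.1%.

In patient plasma this inference can fail, because the DNA being shed might lack the biopsy's mutation or the assay might miss it. Here, all tumor DNA comes from one clonal stock whose mutation was measured correctly on the same plate. The locus therefore represents all the tumor material, and she can report a tumor fraction below about 0.2%.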